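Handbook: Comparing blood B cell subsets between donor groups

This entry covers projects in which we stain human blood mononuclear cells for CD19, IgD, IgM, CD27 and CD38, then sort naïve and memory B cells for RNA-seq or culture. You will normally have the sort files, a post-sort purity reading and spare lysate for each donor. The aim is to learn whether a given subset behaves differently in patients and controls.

Some memory B cells fall inside the IgD+ CD27− naïve gate. With computational gating of CITE-seq (sequencing-based surface protein) data, their share can approach a third and varies with disease. Fluorescence sorts appear much cleaner, for unknown reasons. Evidence is limited and laboratories disagree, so check your own fractions.

1. **Sequence every donor's B cell receptors, or reconstruct them from RNA-seq.** This matters most, because rerunning the sort markers cannot verify identity.
2. **Record isotype and mutations per sequence.** Naïve cells should be IgM/IgD and essentially unmutated. Isotype misses unswitched memory, while one or two mutations do not prove contamination.
3. **Compare contamination between groups.** An imbalance can mimic a change within naïve cells. If you find one, include it in a sensitivity analysis or confirm the finding in single cells.
4. **Tighten gates only for demonstrated contamination.** Keep CD20-low/mid, CD24-low/mid, CD21-mid events. Pilot yields in every group, because these gates lose many cells and have only been tested computationally.
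5. **Repeat step 3 afterwards.** Tighter gating cannot be counted on to remove the association with disease.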